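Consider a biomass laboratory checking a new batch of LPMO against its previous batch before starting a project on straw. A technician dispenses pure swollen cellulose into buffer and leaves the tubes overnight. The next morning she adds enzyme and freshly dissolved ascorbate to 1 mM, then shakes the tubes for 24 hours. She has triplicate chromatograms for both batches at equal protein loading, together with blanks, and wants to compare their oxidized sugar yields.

A delay before enzyme addition deserves attention when isolated lignin is the only source of electrons. Its soluble phenolics appear to act as relays, and a day of warm contact between lignin and cellulose can diminish yield without anything being removed. Such reactions are best assembled all at once from fresh lignin. Because the evidence is narrow and findings differ among laboratories, anyone using that system should check held mixtures against fresh ones.

Here the electrons come from ascorbate, added fresh with the enzyme. No lignin was in the tubes, and both batches received identically treated cellulose. The ordinary comparison is therefore appropriate, and the overnight step gives no reason to repeat it.

Integrate the same oxidized sugar peaks in every chromatogram, excluding any that arise from ascorbate itself. Subtract the matching no-enzyme blank, average the triplicates, and divide the new batch's mean by the old batch's. Report this ratio with its uncertainty. A value close to one, with tight replicates, indicates similar yields under these assay conditions.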